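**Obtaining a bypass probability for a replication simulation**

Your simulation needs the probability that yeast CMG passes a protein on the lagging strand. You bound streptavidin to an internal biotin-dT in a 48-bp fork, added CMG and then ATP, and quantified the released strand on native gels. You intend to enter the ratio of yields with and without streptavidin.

Remeasure before entering that ratio. Protein already sitting on a short fork can halve the yield, apparently by obstructing loading, which your simulation would count as failed bypass. Load CMG onto bare DNA with ATPγS, bind the roadblock next, and supply ATP with excess free biotin last. Run your original order alongside.

Streptavidin also escapes standard biotin-dT in duplexes, inflating apparent bypass, although it holds on single strands. Substitute traptavidin or a PEG4 linker, and verify retention by challenging the duplex with biotin, without helicase, at the assay's temperature and duration.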